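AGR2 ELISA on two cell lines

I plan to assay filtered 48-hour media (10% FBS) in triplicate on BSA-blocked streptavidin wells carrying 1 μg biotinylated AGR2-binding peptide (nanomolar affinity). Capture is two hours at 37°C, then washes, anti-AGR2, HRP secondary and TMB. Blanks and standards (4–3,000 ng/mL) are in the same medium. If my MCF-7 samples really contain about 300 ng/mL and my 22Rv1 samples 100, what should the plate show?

If this plate misled you despite good blanks and standards, the likeliest cause would be secreted AGR2 behaving differently from your standard, through modification or binding partners that hide an epitope. Reversing your ranking would take a more than threefold recovery difference between the lines, and nothing here suggests that. Serial dilution and a spike into each conditioned medium would check for masking.

Serum could add background or hinder capture, but your blanks and standards share it, so it would mainly cost sensitivity near 4 ng/mL. Your samples are 25 and 75 times higher. Biotin in the medium won't appreciably displace peptide already bound to streptavidin.

Saturation also seems unlikely to hide the difference. Your samples are roughly 15 and 5 nM, or 1.5 and 0.5 pmol per 100 µL, against a typical well capacity of several to tens of picomoles, although the top standards may flatten.

You should see both lines clearly above blank, with MCF-7 giving the stronger signal and the samples interpolating to about 300 and 100 ng/mL. The absorbance ratio may be less than threefold because the curve bends, so use a four-parameter fit and dilute any sample near the plateau in the same medium.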